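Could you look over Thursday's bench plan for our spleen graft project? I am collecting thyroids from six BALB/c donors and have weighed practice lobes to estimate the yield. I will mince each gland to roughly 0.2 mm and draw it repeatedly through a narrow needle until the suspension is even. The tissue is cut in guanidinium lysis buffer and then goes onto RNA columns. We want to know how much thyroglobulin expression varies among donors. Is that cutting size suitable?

Yes, go ahead. Fine mincing becomes a problem when thyroid pieces must survive in the spleen, probably because cutting injures their follicles and capillaries. Pieces of about 0.7 mm are preferred there, although labs' findings vary and you should confirm that in a pilot before grafting.

Your tissue goes into lysis buffer, so nothing needs to survive, and thorough disruption helps release the RNA. Mince promptly, homogenize until no pieces remain, and follow the column instructions. Treat all six glands alike, and check RNA yield and integrity before measuring expression.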